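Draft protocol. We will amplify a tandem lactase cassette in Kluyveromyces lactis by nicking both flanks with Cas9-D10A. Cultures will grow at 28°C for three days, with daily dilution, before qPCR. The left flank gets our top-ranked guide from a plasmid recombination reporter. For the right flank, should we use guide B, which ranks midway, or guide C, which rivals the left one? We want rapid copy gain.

Comments. One option sets both inputs as high as they go, on the evidence of an intermediate readout. Such choices often overshoot, since the force that raises the readout can also damage the final product. Lung organoids given the strongest differentiation treatment display excellent markers, yet can be hard to recover as live single cells, for reasons unknown.

Here the reporter supplies the impressive readout, and extra repeats are the product. Choosing C could therefore cost copies. In budding yeast, two strong nicks can be less than additive or fail, possibly through interfering breaks, while even a feeble partner can multiply a strong guide's effect. That rests on few pairs, and remains a suspicion for your species. Favour B, and check as follows.

1. Measure each guide alone in the finished cassette, since position can change its strength.
2. Look for a partner with about a third to half the strong guide's rate, without rejecting weaker ones.
3. Induce both pairs and a no-guide control in triplicate.
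4. Keep the pair gaining more copies per generation. If the pattern transfers, it should be the unequal one.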